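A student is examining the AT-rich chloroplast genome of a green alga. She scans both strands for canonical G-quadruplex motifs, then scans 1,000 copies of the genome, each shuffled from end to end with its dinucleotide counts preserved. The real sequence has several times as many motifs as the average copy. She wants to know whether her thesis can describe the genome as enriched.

**1. What should she do first?**
She should shuffle within 1-kb windows, preserving dinucleotides, rejoin the windows in order, and compare her count with about 1,000 such genomes.

**2. Why could that change her answer?**
In low-GC DNA, motifs often occupy G-rich patches spanning a kilobase or more, where they readily arise by chance. End-to-end shuffling erases those patches and sets the expectation too low.

**3. What if the excess disappears?**
She should report that local composition accounts for the count. The motifs could still have a function.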